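A few minutes in serum-free saline can raise the calcium responses of immortalized APOE3 astrocytes until they match those of APOE4 cells. The rinse before imaging erases a real genetic difference, probably by removing lipoproteins.

Tissue digested on ice for RNA sequencing also reacts to its preparation. Cold slows transcription, but the cells still switch on heat shock genes, which then pass for native expression. In both cases, living cells respond before the experiment officially begins.

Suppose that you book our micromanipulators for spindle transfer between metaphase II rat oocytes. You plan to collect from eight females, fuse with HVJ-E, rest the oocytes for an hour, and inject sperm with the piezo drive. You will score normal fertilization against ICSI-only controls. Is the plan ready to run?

We would query the stretch between handling the cells and testing them, since a disturbed cell has time to change state. Aspiration and fusion correspond to the rinse or digest, and metaphase arrest is the state at risk. Fertilization could read low, and you might blame the oocytes.

In mice, transfer can activate oocytes even with HVJ-E, probably through calcium entry, letting meiosis resume during the rest. Laboratories report mixed results, and in rats this is only our suspicion. Unlike a rinse, the transfer cannot be omitted, so pilot a different order.

Inject the intact recipient first, away from its spindle. Move it straight into cytochalasin B, starting from the mouse conditions of 2.5 µM for 5–10 minutes, then exchange spindles, fuse promptly and wash thoroughly. Run your original order alongside, staining a few oocytes for tubulin and DNA just before injection. Adopt whichever order comes closer to your controls.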